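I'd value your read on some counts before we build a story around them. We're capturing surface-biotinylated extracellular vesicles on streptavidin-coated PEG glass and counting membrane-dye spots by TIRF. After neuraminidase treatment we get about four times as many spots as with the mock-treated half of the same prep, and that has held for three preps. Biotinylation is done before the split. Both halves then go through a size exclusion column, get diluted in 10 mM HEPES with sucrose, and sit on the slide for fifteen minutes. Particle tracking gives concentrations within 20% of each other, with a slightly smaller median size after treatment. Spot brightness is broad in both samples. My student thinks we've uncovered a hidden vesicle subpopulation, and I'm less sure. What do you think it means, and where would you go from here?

I think you're most likely seeing more efficient capture of the same vesicles. Native streptavidin (pI about 5) and vesicles are both negatively charged, and in 10 mM HEPES with little salt, their repulsion is poorly screened. Biotin's high affinity only helps once it reaches the binding pocket, and neuraminidase should ease that approach by removing negatively charged sialic acid. Trimming the glycans may also expose biotins. Similar particle counts and a slightly smaller size fit that picture, and the size change is too small for faster diffusion to explain a fourfold gain.

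I'd work through these in order:

1. Test charge by capturing both halves in your current buffer and in 150 mM NaCl, reducing sucrose to match osmolarity. If the mock count rises and the gap largely closes, you have your explanation. Use saline from then on. If you need low salt, try neutravidin, which is closer to neutral. The glass may still repel vesicles, so check that the gap narrows.

2. Test accessibility by counting at 5, 15, 60 and 120 minutes, then moving the unbound material to a fresh channel. Converging counts, or more capturable material left in the mock, point to slower binding. If that persists in salt, try a biotin reagent with a longer PEG spacer.

3. Check specificity with biotin-blocked streptavidin in both buffers, since desialylated vesicles could simply be stickier, and salt can change both sticking and biotin capture. Take dye and enzyme without vesicles through the column too, because dye aggregates make convincing spots.

4. Check detection by comparing counts across several thresholds at identical imaging settings. With broad brightness distributions, slightly better staining can lift many dim vesicles over the cutoff. If you currently stain after treatment, stain before the split.

The salt comparison and blocked surface fit into one afternoon, and I'd do those before anything else. Your three preps show that the effect is reproducible, but a capture bias would reproduce just as well.

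If the difference survives, ask whether the extra vesicles differ in composition. Stain for CD9, CD63 and CD81 and compare the fraction of spots carrying each, ideally also with a capture method that doesn't use biotin. Desialylation can improve antibody access too, so I'd want a shift that holds across methods before calling it a subpopulation.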